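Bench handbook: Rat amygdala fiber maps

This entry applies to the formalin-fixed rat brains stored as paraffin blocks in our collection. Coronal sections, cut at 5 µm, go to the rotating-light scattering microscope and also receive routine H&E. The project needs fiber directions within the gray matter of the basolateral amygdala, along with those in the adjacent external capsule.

1. Image before any xylene treatment. Waxed tissue scatters strongly, whereas dewaxing buries gray matter directions in noise even though the capsule stays measurable.
2. Choose one exposure on the waxed slide for all angles, since stained-slide settings may saturate.
3. Check the amygdala for opposing intensity peaks and coherent directions that repeat in the next section. The wax advantage is only lightly documented, and a good capsule map cannot vouch for gray matter.
4. Do H&E last, because staining restores only part of what dewaxing removes.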